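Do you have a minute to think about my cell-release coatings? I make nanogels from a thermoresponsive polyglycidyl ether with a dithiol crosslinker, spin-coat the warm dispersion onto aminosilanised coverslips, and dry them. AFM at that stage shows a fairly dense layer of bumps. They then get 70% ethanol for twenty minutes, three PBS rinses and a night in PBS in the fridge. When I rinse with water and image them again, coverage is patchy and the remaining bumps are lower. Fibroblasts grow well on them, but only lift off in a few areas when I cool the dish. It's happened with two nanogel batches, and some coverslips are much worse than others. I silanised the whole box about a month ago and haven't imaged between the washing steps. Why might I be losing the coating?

My best bet is that the nanogels are only physically adsorbed, and lift off when they swell in ethanol or cold PBS. Cells then grip exposed aminosilane, which won't release them on cooling. Aged or uneven silane could explain the variation between coverslips. The lower bumps may reflect flattening or loss of uncrosslinked polymer.

First check the dispersion by cold DLS: nanogels swell, while uncrosslinked aggregates vanish. If yours vanish and were made by heating in water, the dithiol may be staying outside them. Try dripping polymer, dithiol and any catalyst together from THF into hot water, then recheck.

Compare fresh and old silanised coverslips, imaging dry after ethanol and again after cold PBS. If only the old ones fail, silanise just before coating. If ethanol does the damage, coat aseptically instead. If bumps shrink but stay put, crosslink longer and dialyse cold first.

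If both surfaces shed particles, anchor them covalently, for example using leftover thiols on maleimide-functionalised glass. Soaking at 37 °C may help meanwhile, but the coating could then leave with your cells.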